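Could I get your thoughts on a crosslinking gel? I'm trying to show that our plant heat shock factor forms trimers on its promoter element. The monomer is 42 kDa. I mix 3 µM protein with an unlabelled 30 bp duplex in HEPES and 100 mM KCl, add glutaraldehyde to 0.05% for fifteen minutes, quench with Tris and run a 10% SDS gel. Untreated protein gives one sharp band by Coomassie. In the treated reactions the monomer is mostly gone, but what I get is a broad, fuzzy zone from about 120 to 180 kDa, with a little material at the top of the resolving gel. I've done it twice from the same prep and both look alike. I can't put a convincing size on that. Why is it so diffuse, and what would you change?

The diffuseness most likely comes from the glutaraldehyde itself. It modifies lysines unevenly and links chains at different positions, so one oligomer becomes many shapes with different mobilities. Your zone fits a 126 kDa trimer, but could also hide a 168 kDa tetramer. The depleted monomer and material at the top suggest you are also overcrosslinking.

I would first try 0.002, 0.005, 0.01 and 0.02% for five minutes, using fresh EM grade stock and quenching with 100 mM Tris. Run these on a 4 to 12% gradient gel. Aim for a partial ladder of monomer, dimer and trimer, because counting rungs that stop at three is more convincing than an apparent mass.

If higher species persist, collisions or two trimers sharing one duplex may contribute. Try 0.5 to 1 µM protein with silver staining to reduce collisions, and excess DNA to spread the trimers out. If the bands stay fuzzy, switch to BS3 at 0.1 to 1 mM for 30 minutes, which has more defined chemistry.

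Include reactions with no DNA and with a mutated element, since heat shock factors can trimerise on their own at micromolar concentrations. Fixed p53 can carry a short duplex through SDS, and if some of your trimers do too, the extra 19 kDa would broaden the zone. If the no-DNA lane is sharper, repeat with labelled duplex, run it cold without heating the sample, and scan before staining.

For an independent mass, use SEC-MALS or mass photometry. One trimer on your duplex should be about 145 kDa.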